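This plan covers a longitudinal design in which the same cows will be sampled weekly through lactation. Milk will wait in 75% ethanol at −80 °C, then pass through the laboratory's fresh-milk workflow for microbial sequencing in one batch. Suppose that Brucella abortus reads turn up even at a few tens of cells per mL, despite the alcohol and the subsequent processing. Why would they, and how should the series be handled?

Brucella abortus at that level stays detectable in ethanol-stored cow's milk after HostZERO treatment, which ruptures animal cells and digests unprotected DNA. The reason is unsettled: the bacteria may go on shielding their genomes, or many may leak while some still lose less DNA than bovine cells.

We will specify that kit, because a total extract can hide light shedding beneath cattle reads. Samples will remain appropriately contained until inactivated. For each time point, we will spin the equivalent of 1 mL of milk at 16,000 × g, take up the pellet in 200 µL of PBS, and run the kit with 3 minutes of bead beating at 50 Hz in a precooled mill.

Brucella-free milk and kit blanks will also be sequenced, as bench experience shows that reagent DNA can imitate a rise in Pseudomonadaceae.

Finding reads does not demonstrate efficient recovery, so we will not convert them to cell counts. Every weekly sample will be depleted and scored as detected or not detected against the controls.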